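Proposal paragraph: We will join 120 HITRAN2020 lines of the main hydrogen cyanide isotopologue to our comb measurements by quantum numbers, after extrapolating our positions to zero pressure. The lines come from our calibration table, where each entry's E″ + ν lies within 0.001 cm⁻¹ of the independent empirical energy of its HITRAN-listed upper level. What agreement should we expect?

Review: Pressure shifts are the obvious concern, and your extrapolation handles them. The join also relies on borrowed labels, which, when wrong, make unrelated records look like discordant measurements. Many lines of this isotopologue in this release have wrong P/Q/R branches, creating false discrepancies that can reach tens of cm⁻¹.

That requires the listed upper level to differ from the one actually reached, by about 3J cm⁻¹ for a single step in J. Your entries all reach their listed levels within 0.001 cm⁻¹, which excludes a wrong branch. Expect agreement of the order of a thousandth of a wavenumber, subject to your own uncertainty and that of the levels, and join directly on the quantum numbers as proposed.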